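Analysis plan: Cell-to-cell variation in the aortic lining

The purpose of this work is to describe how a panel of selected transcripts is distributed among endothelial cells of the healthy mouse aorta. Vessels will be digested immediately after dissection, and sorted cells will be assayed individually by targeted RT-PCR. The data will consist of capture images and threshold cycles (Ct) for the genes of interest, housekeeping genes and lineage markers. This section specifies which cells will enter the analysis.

Eligibility will depend on the amount of the smooth muscle marker Myh11. Fresh mouse aortic endothelium is weakly Myh11-positive throughout in this assay, for reasons still unresolved, so requiring its absence would eliminate our target population.

Smooth muscle from the same digest will be assayed alongside, using intron-spanning primers. We will consider only visually confirmed single cells that express Gapdh and Hprt and lack unrelated markers such as the leukocyte gene Ptprc.

Myh11 Ct values for cells positive for endothelial Cdh5 will be plotted beside those for smooth muscle. Overlapping cells will be flagged as ambiguous. Should most candidates lack Myh11, all positives will be excluded.

Given weak, clearly separated signals, our provisional cutoff will be the midpoint of the two median Cts, provided it lies in the gap. Candidates with a higher Ct or no Myh11 signal will pass. We will report any conclusion that changes when the cutoff moves one or two cycles.

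The retained population will be analyzed as endothelium if it expresses Gpr116 and Eltd1 with little or none of the muscle reference's Lgr6 and Mrgprf. Otherwise, we will set it aside.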